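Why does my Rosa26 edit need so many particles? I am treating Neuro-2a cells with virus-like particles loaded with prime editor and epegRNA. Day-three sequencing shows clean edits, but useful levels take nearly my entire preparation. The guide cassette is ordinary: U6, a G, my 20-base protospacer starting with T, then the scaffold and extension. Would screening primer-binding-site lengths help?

Best answer: Try deleting that lone G first. It is meant to aid transcription, but the overhang probably weakens loading of an already limiting guide, and recipient cells cannot make more. Some targets lose roughly three- to fivefold.

A 20-base spacer starting with T can work. Also make one with that T changed to G, and verify both promoter junctions. Package them alongside your current guide, then compare indel-free correct editing across replicated, particle-matched dilutions below saturation. Few loci have been checked, so let your own results pick the spacer.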